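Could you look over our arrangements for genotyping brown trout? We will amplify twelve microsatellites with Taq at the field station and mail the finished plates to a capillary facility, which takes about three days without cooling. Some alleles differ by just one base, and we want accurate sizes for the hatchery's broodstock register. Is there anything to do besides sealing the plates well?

Yes, add EDTA to about 3 mM immediately after cycling. Three volumes of formamide, or keeping the plates at −20°C, also works. Taq remains active in finished product, and in the Y43CS Y-STR kit it creates a peak roughly one base too long that grows even at 4°C and replaces susceptible alleles within days at room temperature. Your panel is potentially vulnerable too. Before mailing anything untreated, have the facility amplify a control and compare its immediate trace with untreated and stabilized aliquots held under worst-case postal conditions. Send this batch with EDTA.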